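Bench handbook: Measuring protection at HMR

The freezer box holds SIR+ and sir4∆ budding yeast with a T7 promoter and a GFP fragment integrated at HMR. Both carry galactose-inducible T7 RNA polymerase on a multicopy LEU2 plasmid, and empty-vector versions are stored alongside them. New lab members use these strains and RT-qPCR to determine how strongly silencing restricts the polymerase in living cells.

Growing both strains in galactose throughout is the obvious way to equalize induction, but it gives silent chromatin time to leak. Protection on the order of a hundredfold can then look like just a few-fold.

1. Start three cultures per strain from galactose-free plates in leucine dropout medium with 2% raffinose at 30°C. This avoids both premature exposure and the lag caused by glucose.
2. Regrow from OD600 0.15 to 0.7, take a baseline sample, and add warm galactose to 2%, so all cultures start together.
3. Snap-freeze paired pellets after 0.5, 1, 2, 4 and 8 hours, maintaining OD600 0.7–0.8 with warm galactose medium. The early samples capture protection before much escape occurs.
4. Assay random-primed total RNA, since polyadenylation appears incomplete. Include empty-vector strains to reveal background, and blot for polymerase to verify equal induction.
5. Compute (reporter/control in sir4∆)/(reporter/control in SIR+). Use two hours if sir4∆ is high and SIR+ remains near baseline. Always state the time, because the ratio depends heavily on it.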